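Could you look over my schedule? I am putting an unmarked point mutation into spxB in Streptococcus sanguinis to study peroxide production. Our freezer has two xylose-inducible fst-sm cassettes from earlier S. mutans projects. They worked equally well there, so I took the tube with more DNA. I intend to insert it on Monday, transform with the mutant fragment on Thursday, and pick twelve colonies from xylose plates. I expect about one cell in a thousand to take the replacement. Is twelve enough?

Sequence both cassettes and compare them at spxB in your strain before doing the replacement. Equal performance in S. mutans can hide an important difference at repressor residue 7. In S. sanguinis, expect around thousandfold selection with XylR(A7T), but only tens-fold with XylR(A7S). In S. gordonii, A7S can fail entirely. These estimates rest on one strain per species.

Read the promoter, ribosome binding site, and toxin gene too, and obtain A7T if neither tube contains it. For several clones of each insertion, divide CFU/mL without xylose by CFU/mL on 1% xylose to get R. Keep a clone that grows normally uninduced and reaches at least 1,000. If both variants fail, try another locus to separate a site effect from a host effect.

Your correct fraction will be about p = f/(f + 1/R), and you need ln(0.05)/ln(1 − p) colonies for a 95% chance. With your f of 0.001, twelve is ample at R = 1,000, whereas R = 50 requires about sixty. Run a no-DNA control, then verify marker loss and the edited sequence.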